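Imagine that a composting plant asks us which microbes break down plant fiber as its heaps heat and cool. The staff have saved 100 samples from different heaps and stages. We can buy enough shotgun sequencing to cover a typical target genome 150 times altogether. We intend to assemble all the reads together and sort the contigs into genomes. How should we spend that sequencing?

It is tempting to sequence everything and pick the software afterward. But that leaves 1.5× per sample. A program like CONCOCT fits Gaussian clusters to log coverage, and near zero, those values are heavily shaped by chance and by the pseudocount added to make the logarithm possible. So we must pick the design and the program together.

One option is fifteen contrasting samples at 10× with a coverage-based binner. Treat that as a starting point, keep fifteen separate profiles, and accept that short-lived organisms may escape you.

The other is to keep all hundred and model the reads themselves. Think of genome k as a hundred-sided die. Each read lands in sample j with probability a_kj, and these probabilities sum to one. Given a contig's total, its counts are multinomial, and biases shared across samples drop out. More faces give us more ways to distinguish dice.

First, count the reads x_ij from sample j on each contig i longer than about a kilobase. Second, take the 10–30% of contigs richest in reads and cluster them hierarchically by cosine distance, seeding K genomes with mixing weights π_k. Third, working in log space, calculate memberships q_ik ∝ π_k ∏_j a_kj^x_ij. Fourth, update π_k ∝ Σ_i q_ik and a_kj ∝ Σ_i q_ik x_ij. Normalize all three quantities, cycle until they stabilize, and give each contig to its likeliest genome. Finally, repeat over K and minimize BIC = −2 log L + K(P+1) log N, with likelihood L, P samples and N contigs.

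You want at least ten samples for this. Organisms that vary proportionally roll the same die, and strains separate only partly.

Which option wins? The evidence is mostly from older simulations, and labs disagree. Before buying anything, simulate compost at 150× divided among 5, 10, 20, 40, 80 and 100 samples, and compare each binner's precision, recall and adjusted Rand index. When the real genomes arrive, verify them with single-copy genes and reference taxonomy.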